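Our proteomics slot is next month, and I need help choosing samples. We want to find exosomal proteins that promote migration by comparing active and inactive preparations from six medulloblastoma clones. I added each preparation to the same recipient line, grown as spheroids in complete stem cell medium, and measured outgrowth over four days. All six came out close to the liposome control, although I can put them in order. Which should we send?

The natural move is to send the top two and bottom two, but that order may be mostly noise. Recipient exosomes and the medium's growth factors could be concealing activity in any preparation, leaving you with meaningless proteomics groups.

Classify them again with the recipients' secretion turned down. Find a GW4869 dose, trying 10–20 µM first, that lowers vesicle output per cell without harming viability over four days. For each donor, run liposomes (A) and exosomes (B) in matched DMSO, alongside liposomes (C) and exosomes (D) in continuous inhibitor. Supply 10 µg/mL of exosomal protein from untreated donors at plating and at 48 hours.

Normalise outgrowth to starting area and rank donors by D − C across independent repeats. Check whether this exceeds B − A. Include the recipient's own exosomes under inhibition, since any exosomes might restore movement equally well.

Send contrasting preparations only if their rescue differs reproducibly, and describe them as supporting migration under reduced secretion. This approach has been little tested, and GW4869 also changes ceramide metabolism, so verify your choices with RAB27A knockdown in the recipients.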